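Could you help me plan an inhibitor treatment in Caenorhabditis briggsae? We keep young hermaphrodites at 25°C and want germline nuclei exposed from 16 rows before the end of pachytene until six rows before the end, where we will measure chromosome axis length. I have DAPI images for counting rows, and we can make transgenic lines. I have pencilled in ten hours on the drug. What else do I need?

Your path crosses mid and late pachytene, where one row per hour fails in C. elegans. At 20°C, its nuclei slow from about 1.2 rows per hour early to 0.79 starting 20 rows from the end, then 0.57 over the last 12. Your path would take 4/0.79 + 6/0.57, nearly 16 hours. Those approximate rates may not transfer to your species or temperature, so measure your own.

1. Make a germline Dendra2-H2B line, and count rows back from the end of pachytene.
2. Photoconvert three-row bands with 405 nm light, at row 16 in some animals and row 12 in others.
3. Recover them at 25°C on the inhibitor. Image about 10 hours later, or sooner if bands leave the region.
4. Divide each band center's displacement by elapsed time, using at least five gonads per region and biological replicates.
5. Sum rows divided by local rate, then add the drug's onset lag.

Also count pachytene rows in age-matched animals at onset and dissection, and report positions against both lengths, since the region may grow during treatment.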